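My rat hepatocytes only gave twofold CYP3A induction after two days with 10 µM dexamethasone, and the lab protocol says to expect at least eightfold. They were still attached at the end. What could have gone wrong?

My first suspect is that the cells had lost their responsiveness in culture. Rat hepatocytes dedifferentiate quickly, especially when sparse or without an overlay, and can stay attached while doing so. Aim for at least 85% viability and a nearly confluent monolayer on collagen I, usually around 125,000 to 150,000 viable cells per square centimetre. Switch to serum-free medium after attachment, overlay with 0.25 mg/mL Matrigel, and start dosing about a day after plating. If you took photos, look for tightly packed polygonal cells, since flattened, elongated ones would support this explanation.

Next, check whether your controls were already partly induced. Plating medium often contains 1 µM dexamethasone, and leaving cells in it raises the baseline and shrinks the fold change. Maintenance medium should have no more than about 0.1 µM. Keep DMSO matched at 0.1% too.

The third possibility is underdosing. Make a fresh 10 mM stock in DMSO, check that you used the molecular weight for the form on the bottle, and replace the dosing medium every 24 hours.

The quickest way to separate these is to compare your raw values with a successful run from your lab. High vehicle values point to the medium, while low treated values point to the cells or dose. Also confirm that the eightfold figure applies to your readout and the sex of your rats. Activity usually rises less and later than mRNA and may need 72 hours. For qPCR, the primers should target Cyp3a23/3a1, because Cyp3a2 is already abundant in males and is less inducible.

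On the repeat, run the old and fresh stocks side by side at 10 µM, adding fresh dexamethasone at 30 µM and pregnenolone carbonitrile (PCN) at 10 µM. Rifampicin is a poor control in rats. If only the old stock fails, you have your answer. If everything is weak, including PCN, try a new isolation or a cryopreserved lot qualified for induction.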